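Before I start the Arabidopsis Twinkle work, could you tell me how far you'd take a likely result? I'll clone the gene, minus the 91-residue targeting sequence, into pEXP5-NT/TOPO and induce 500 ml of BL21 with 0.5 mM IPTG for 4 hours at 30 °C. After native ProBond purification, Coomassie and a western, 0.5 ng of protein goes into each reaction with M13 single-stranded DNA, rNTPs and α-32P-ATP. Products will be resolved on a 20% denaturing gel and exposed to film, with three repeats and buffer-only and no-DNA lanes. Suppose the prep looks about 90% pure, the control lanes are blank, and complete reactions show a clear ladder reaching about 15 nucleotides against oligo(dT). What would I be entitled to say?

Your blank lanes would show that the ladder needs both the protein prep and DNA, so the main question is which protein makes it. E. coli's primase, DnaG, could in principle carry through the nickel column, and neither control excludes it. But 0.5 ng at 90% purity contains only about 50 pg of contaminants. Even if all of that were DnaG, you would have under 1 fmol, or roughly 40–80 pM in a 10–20 μL reaction. DnaG is scarce in cells and has no particular reason to enrich on nickel, so the real amount should be far smaller. It also primes bare M13 poorly without DnaB, generally needing concentrations orders of magnitude higher. It is an unlikely source of a clear ladder.

Host RNA polymerase, or the T7 polymerase your vector needs from a DE3 strain, can also make RNA on single-stranded DNA. The same mass limit applies, though, and you would expect some longer transcripts alongside any short abortive products. A ladder ending near 15 nucleotides fits a primase better, particularly with a protein related to the T7 primase-helicase.

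The length is a little softer than the activity. Short RNAs bearing a 5′ triphosphate migrate differently from oligo(dT), so your estimate could be off by a few nucleotides without changing the interpretation.

You would be entitled to say that purified recombinant Arabidopsis Twinkle, lacking its targeting sequence, shows DNA-dependent primase activity in vitro, making RNAs of up to roughly 15 nucleotides relative to DNA markers. Crediting Twinkle is reasonable, and an identically purified primase-site mutant would make that attribution formal. The experiment would not yet show that a DNA polymerase can extend these RNAs, or that Twinkle primes organelle replication in the plant.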